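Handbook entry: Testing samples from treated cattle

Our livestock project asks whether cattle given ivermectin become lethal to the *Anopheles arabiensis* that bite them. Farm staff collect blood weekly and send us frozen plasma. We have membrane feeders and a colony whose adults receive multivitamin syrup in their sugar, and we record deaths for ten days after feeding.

1. Give 5% multivitamin syrup with 5% sucrose for only 48 hours after emergence, then 10% sucrose. This appears to help controls survive, whereas longer supplementation can inflate the LC50.
2. Add fresh, compatible red cells to a hematocrit of 0.35, leaving 0.65 times the plasma drug concentration. At equal concentrations, plasma kills fewer *An. dirus* but more *An. minimus* than blood, so no correction transfers between species.
3. Compare with fresh blood at matched, partly lethal concentrations, and with sucrose-only females, because both procedures need verifying in *An. arabiensis*.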